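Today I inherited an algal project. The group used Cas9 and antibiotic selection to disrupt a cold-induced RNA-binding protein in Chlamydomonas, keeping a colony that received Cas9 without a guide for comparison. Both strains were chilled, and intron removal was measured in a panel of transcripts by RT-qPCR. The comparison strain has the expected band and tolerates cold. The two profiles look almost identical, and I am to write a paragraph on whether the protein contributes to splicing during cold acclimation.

Writing "no role in splicing" today would treat one selected colony as though it were the original strain. It might make enough protein to show on a blot and survive chilling, yet too little to act on most introns. Both strains would then splice those introns like a mutant, however often I repeated the qPCR. I know of no evidence on this in algae, so I have to measure it.

I will chill the original strain, several guide-free colonies and the mutant together. Their extracts go on one membrane alongside twofold dilutions of the original strain's extract, with markers for loading and cold induction. Only colonies close to the original level qualify as controls.

Next I will compare spliced/(spliced + unspliced) across those strains, the original included. If it differs from both strains used earlier, adding the protein back at increasing doses up to normal will help distinguish dosage from unrelated clonal changes.

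For now, my paragraph will say that the two strains showed no detectable difference and that a contribution at normal abundance remains open.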